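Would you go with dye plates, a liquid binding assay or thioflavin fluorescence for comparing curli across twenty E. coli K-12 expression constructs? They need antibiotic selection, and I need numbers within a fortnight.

I'd use thioflavin T fluorescence on washed cells for the numbers, with Congo red plates alongside as a visual check. Twenty constructs in triplicate fit on one microplate with controls, and staining after growth keeps the antibiotic away from the dye.

1. Include empty vector, a known curli producer and a csgA deletion, ideally all under the same selection. Try these first, because K-12 strains vary considerably in curli production.

2. Spot 5 µL of density-matched cultures from three independent colonies per construct onto dye-free YESCA agar with antibiotic and inducer. Grow for 48 hours at 26 to 28 °C, since native expression is usually poor at 37 °C.

3. Spot duplicates onto the same agar containing 50 µg/mL Congo red, and photograph them at 48 and 72 hours.

4. Scrape the dye-free spots into PBS, wash once, disperse thoroughly and adjust to an OD600 of about 0.5. Clumps are a major source of scatter.

5. Add thioflavin T to 20 µM, leave for 15 minutes in the dark and read in black plates at about 440 nm excitation and 485 nm emission. Subtract the dye blank, divide by OD600 and compare with the csgA mutant, since the dye also responds to nucleic acids.

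The liquid Congo red assay is better if you lack a fluorescence reader or your controls separate poorly with thioflavin. Incubate washed cells with about 20 µg/mL dye for 30 minutes, spin and measure dye loss at 490 nm. Keep the dye out of broth containing gentamicin, which can precipitate it and mimic binding. Other aminoglycosides such as kanamycin may do the same, so before combining them, incubate and spin sterile dye broth with the drug and look for a red pellet. Plates alone are enough only if strong, weak and negative scores will do.

Use the first four days for the control trial, then fit in two or three independent full runs. Record growth too, since a burdensome construct can lower curli indirectly.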